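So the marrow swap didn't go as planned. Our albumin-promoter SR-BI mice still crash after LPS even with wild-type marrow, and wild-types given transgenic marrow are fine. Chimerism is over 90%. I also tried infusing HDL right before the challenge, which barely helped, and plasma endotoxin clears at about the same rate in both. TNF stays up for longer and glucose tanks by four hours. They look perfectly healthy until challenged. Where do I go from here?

My best bet is adrenal insufficiency. Hepatic SR-BI overexpression lowers plasma HDL, which mouse adrenals need to stock cholesterol for corticosterone, so their stores can be nearly empty before any challenge. That would explain normal health at rest, prolonged TNF and hypoglycemia. Your chimeras point away from blood cells, and last-minute HDL would probably be cleared before refilling the stores.

Measure corticosterone in unchallenged transgenics and littermates before and an hour after ACTH, taking morning baselines within two to three minutes of touching the cage. Stain frozen adrenals with Oil Red O, and assay any banked post-LPS plasma for corticosterone and ACTH. Compare genotypes, since corticosterone can rise yet still fall short. Depleted lipid and blunted corticosterone despite high ACTH would be persuasive.

Then try rescue with corticosterone in the drinking water, around 50 to 100 µg/mL starting the day before LPS. Sick mice drink little, so dexamethasone at about 1 mg/kg an hour beforehand is an alternative. Give both genotypes steroid and vehicle arms, and judge rescue against each genotype's own vehicle arm. Steroids usually protect against LPS but can harm controls in sepsis, so a closing genotype gap alone can mislead. They also suppress inflammation directly, so check that rescue agrees with the lipid and hormone results. Use a lower LPS dose and early glucose checks with humane endpoints.

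If corticosterone rises as high as in littermates, look next at the liver. Check glycogen, ALT and Pck1 and G6pc expression, and test whether glucose support rescues them. A second founder line would help exclude an insertion effect.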